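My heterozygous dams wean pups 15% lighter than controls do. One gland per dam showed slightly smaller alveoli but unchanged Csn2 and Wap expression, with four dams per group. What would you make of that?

It could be a mild lactation defect, but four dams per group makes that tentative. Normal Csn2 and Wap suggest intact differentiation in that gland without telling you milk volume or fat content. Slightly smaller alveoli could reflect reduced secretion, recent suckling or sampling different gland positions. One gland also can't exclude premature involution, since thoracic glands can regress while inguinal markers stay normal, though how often is unknown.

Pup genotype is the main alternative, since heterozygous pups may simply grow more slowly. Check existing weights by genotype, sex and litter size first.

Then cross-foster wild-type pups onto both groups, standardize litters to six to eight, and weigh through day 14, before solid food contributes. Plan on roughly eight to ten dams per group, treating the dam as the replicate. Collect the third and fourth glands at a fixed interval after nursing, noting suckled teats, and score each position blind. If the deficit follows the dam, stain both for pSTAT3, pSTAT5 and cleaved caspase-3, measure milk yield by weigh-suckle-weigh, check milk fat and watch nursing behavior.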